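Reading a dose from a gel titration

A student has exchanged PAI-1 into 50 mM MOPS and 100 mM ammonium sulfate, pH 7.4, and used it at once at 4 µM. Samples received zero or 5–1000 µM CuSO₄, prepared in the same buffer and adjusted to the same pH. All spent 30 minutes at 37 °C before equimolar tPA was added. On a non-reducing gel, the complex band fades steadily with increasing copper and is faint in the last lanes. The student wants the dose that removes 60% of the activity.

Divide each background-subtracted complex intensity by that of the incubated copper-free sample. This is the proper reference because PAI-1 loses roughly a quarter of its activity during such an incubation even without metal. Plot the fractions against log copper concentration and read off the dose at 0.40.

If neighbouring doses c₁ and c₂ give fractions f₁ and f₂ on either side of the target, then

log c = log c₁ + [(f₁ − 0.40)/(f₁ − f₂)] × (log c₂ − log c₁).

A titration of this kind can mislead when it is performed in a stabilising buffer with 250 mM ammonium sulfate. That much salt suppresses copper inactivation and moves the midpoint from around 150 µM to beyond 1000 µM. Here, both the protein and the copper solutions contained 100 mM, which is already suitable for the challenge. No further buffer change is needed, and the curve can be read as it stands.

Report the dose with its buffer, temperature and incubation time, and confirm it on a fresh aliquot under the conditions in which it will be used.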